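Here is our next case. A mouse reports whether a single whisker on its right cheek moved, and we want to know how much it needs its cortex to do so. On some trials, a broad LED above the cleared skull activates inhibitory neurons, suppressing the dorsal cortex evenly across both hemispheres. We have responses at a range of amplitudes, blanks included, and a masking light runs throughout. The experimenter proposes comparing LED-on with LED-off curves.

When would you distrust that comparison? You would worry if only one hemisphere were silenced, since that can tip answers toward "no" for the opposite whiskers and "yes" for those on the same side. But look at where this light falls. It covers both hemispheres evenly, so it creates no such imbalance.

Go ahead, then. Fit both curves and read the loss of slope as dorsal cortex's contribution to sensitivity. Labs have had mixed results with these biases, so check the false alarms on your blanks, as you always would.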